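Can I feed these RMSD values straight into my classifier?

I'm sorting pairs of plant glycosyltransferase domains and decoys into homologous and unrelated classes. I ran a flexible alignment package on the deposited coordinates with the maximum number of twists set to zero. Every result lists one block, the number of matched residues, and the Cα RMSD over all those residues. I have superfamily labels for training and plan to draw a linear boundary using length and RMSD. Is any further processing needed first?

You can use them as they are. RMSD from a flexible aligner causes trouble when it is measured after fragments have been moved independently, because that lets unrelated structures fit closely as well. In that situation you would refit the matches as one rigid body. Your run allowed zero twists, however, and each result has one block. The reported value already comes from a single rotation and translation covering all the matches, so refitting would just reproduce it.

Go ahead with your linear boundary. With N as the matched length, write s = RMSD − mN and call a pair homologous when s falls below a threshold. Decide what sensitivity you need, say 90%, then pick the slope and threshold that exclude the most training decoys while meeting it.

Reserve entire superfamilies for testing. Report the true negative rate for difficult decoys separately from that for random pairs, since random pairs flatter a classifier. It is also worth viewing any known homologs you miss, as a large hinge movement can shorten or worsen their alignments.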